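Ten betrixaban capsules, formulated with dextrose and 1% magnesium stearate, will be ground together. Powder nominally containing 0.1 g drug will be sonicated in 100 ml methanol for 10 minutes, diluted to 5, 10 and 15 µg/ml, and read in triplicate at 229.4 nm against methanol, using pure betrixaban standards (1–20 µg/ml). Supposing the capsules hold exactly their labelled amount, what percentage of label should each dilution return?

Each dilution should return about 100% of label, with ordinary weighing, pipetting and reading errors giving a spread of roughly 98–102%.

The extract is nominally 1 mg/ml, so the three solutions represent dilutions of 200-fold, 100-fold and about 67-fold, and all fall within the calibration range. Grinding ten capsules together averages out differences in fill, and sonicating the fine powder in this much methanol should extract the drug.

At a wavelength as short as 229.4 nm, it is reasonable to ask whether the excipients add absorbance. Neither dextrose nor stearate has a conjugated chromophore, whereas betrixaban is aromatic and absorbs strongly. Even if the powder were only one-fifth drug, the strongest solution would contain at most 0.75 µg/ml magnesium stearate, too little to absorb or scatter appreciably. The blank accounts for methanol.

We will therefore convert each mean absorbance to concentration using the standard line, divide by the nominal concentration and multiply by 100. Results near 5, 10 and 15 µg/ml will confirm the labelled content.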